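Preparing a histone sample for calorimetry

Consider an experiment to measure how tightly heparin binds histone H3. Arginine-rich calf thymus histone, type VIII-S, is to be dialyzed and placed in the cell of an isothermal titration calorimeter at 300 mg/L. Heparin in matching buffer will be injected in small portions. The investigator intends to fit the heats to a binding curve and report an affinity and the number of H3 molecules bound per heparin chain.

A calorimeter sums the heat from everything that binds, and this sample holds several proteins. Analyzed by tryptic LC-MS/MS, type VIII-S is dominated by H4 and H2 variants, with a small contribution from H3. Its name refers to amino acid content, H4 is also rich in arginine, and core histones travel together during purification. Entering the whole mass as H3 exaggerates the H3 concentration and assigns it heat that could belong to its companions.

Begin by separating the lot on 15% SDS-PAGE alongside known loads of each purified core histone. Use LC-MS/MS to confirm identities. A weak H3 signal in that analysis could reflect either a small amount of protein or tryptic fragments too short to be counted well, so measure H3 by quantitative immunoblot if the gel leaves its band unresolved. If this measurement also shows little H3, treat it as a minor ingredient. If it shows more than the peptides suggested, use the calibrated value, remembering that the sample is still a mixture. Every new lot or supplier calls for another gel. Functional tests such as fibrin turbidity or fiber thickness vary too much to substitute for it.

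With a measured mass fraction, calculate:

Concentration in µM = mass fraction × total mg/L ÷ molecular mass in kDa.

Here the total is 300 mg/L. The divisor is 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B. This corrects the concentration, but it cannot apportion the heat among the proteins.

Should the lot be verified as essentially H3 alone, the intended fit can go ahead. Should other histones be substantial, as expected, start by expressing the result as heparin bound per milligram of mixed core histones. Obtain the H3 affinity and stoichiometry from a parallel titration of recombinant or individually purified H3.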